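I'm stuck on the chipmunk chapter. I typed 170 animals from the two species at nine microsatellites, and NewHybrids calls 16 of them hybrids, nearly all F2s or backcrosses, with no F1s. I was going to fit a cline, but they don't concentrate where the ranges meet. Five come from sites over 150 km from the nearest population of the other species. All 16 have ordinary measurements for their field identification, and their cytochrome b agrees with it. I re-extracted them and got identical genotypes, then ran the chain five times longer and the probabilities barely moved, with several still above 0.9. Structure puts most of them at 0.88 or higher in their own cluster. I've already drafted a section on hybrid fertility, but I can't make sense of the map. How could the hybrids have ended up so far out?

They probably aren't hybrids. Microsatellites can mutate to the same length in both species, and with only nine, pure animals carrying shared alleles can be called F2s or backcrosses, even above 0.9. That fits your map, morphology, cytochrome b and Structure results, though Structure can miss real hybrids. Your reruns show only that the calls are repeatable.

1. Simulate about 1,000 pure genotypes per species from allopatric samples, distant suspects included, using adegenet's hybridize. Run them through NewHybrids in batches matching your dataset and settings. False calls near 9% would explain all 16.
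2. Compare Jeffreys and uniform priors, rerun on subsets of animals, and drop each locus in turn. Calls that vanish suggest rare alleles or one misleading locus.
3. If any survive, type them and local and distant references with diagnostic SNPs or RAD, which could also reveal old introgression.

Shelve the cline and fertility section. The chapter may well be about two species that rarely or never interbreed.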